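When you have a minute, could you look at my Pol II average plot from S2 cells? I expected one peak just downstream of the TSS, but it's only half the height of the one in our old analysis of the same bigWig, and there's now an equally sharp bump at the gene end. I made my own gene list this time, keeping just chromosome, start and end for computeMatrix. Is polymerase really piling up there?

Almost certainly not. Your list has lost its strand column, so computeMatrix treats every gene as being on the plus strand. For minus strand genes, the TSS is the larger coordinate, and their promoter peak gets plotted at the gene end. With about half the genes on each strand, you get half the expected peak at the start and a mirror image at the end.

1. Rebuild the list from your annotation as a tab separated, six column BED containing chromosome, start, end, name, score and strand. Strand must be in column six, and a zero will do for the score. Keep start smaller than end on both strands, and subtract one from the start if converting from GTF. You can also give computeMatrix a GTF directly, though it uses transcripts by default, so genes with several isoforms count repeatedly.

2. Rerun with the same bigWig and the old settings. If those are lost, a reasonable start for fly genes is scale-regions with -b 500 -a 500 --regionBodyLength 2000 --binSize 10. The promoter peak should return to about its old height and the sharp end bump should disappear.

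3. For direct confirmation, split your current three column list by annotated strand and plot the two groups. Plus genes should peak only at the left and minus genes at the right.

If the height still differs after the fix, compare gene selection, since including more silent genes lowers the mean. Also check that bin size and missing data handling match. For the pause peak itself, reference-point mode at the TSS is better, because scaling genes smears a peak that sits roughly 50 bp downstream.

Real Pol II accumulation near gene ends does occur, but it is usually lower and broader. If a small sharp bump survives, exclude genes with another TSS within about 1 kb of their end, as neighbouring promoters often intrude in the compact fly genome. Remember to regenerate any heatmaps or pausing indices made from the strandless list too.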